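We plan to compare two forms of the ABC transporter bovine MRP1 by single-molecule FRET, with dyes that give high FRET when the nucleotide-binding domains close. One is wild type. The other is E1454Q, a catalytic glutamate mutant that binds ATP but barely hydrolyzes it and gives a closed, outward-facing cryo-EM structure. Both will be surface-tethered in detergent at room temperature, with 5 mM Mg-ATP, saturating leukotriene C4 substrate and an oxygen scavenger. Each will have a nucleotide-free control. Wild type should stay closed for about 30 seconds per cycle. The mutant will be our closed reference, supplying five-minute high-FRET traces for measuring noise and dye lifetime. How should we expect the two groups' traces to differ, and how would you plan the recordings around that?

The tempting expectation is that wild type cycles while E1454Q stays closed for five minutes. That requires every exit from the mutant's closed state to be slow. For even half its traces to remain closed for 300 seconds, the mean dwell must exceed seven minutes, about fourteen times that of wild type.

The cryo-EM structure does not establish this, because it reflects occupancy. A molecule that stays closed for 30 seconds and recloses in two is closed 94% of the time and would readily give a closed structure. With saturating ATP and substrate, such quick reclosure is plausible for both proteins.

Nor does the catalytic defect establish it. Blocking hydrolysis greatly lengthens the dwell only if opening without hydrolysis is much slower than the normal exit. Thirty seconds is already long for ATP cleavage in an assembled site, suggesting that wild type may spend most of that time waiting for the domains to separate. If a similar conformational barrier governs separation with ATP intact, the mutant could open nearly as often while consuming almost nothing. Even a fourfold longer dwell would leave only 8% of closures intact at five minutes. Tighter trapping remains possible, as equivalent mutations stabilize closure in other ABC proteins.

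ATP depletion can be dismissed, since sparse tethered molecules cannot dent 5 mM. Photophysics cannot, because acceptor blinking or bleaching also ends high FRET. Treating the mutant as permanently closed would count real openings as noise or dye failure, and that calibration could then erase real wild-type events.

The working prediction, held with moderate confidence, is that both groups will be mostly high FRET with brief openings, possibly with quite similar dwells, while both nucleotide-free controls stay mainly lower. Both should therefore be recorded as dynamic samples under identical settings, at roughly 100 to 300 milliseconds per frame, with interleaved direct acceptor excitation to distinguish opening from a dark dye. Noise should come from within closed segments and dye lifetime from verified bleaching steps, so that nothing depends on five unbroken minutes of closure.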